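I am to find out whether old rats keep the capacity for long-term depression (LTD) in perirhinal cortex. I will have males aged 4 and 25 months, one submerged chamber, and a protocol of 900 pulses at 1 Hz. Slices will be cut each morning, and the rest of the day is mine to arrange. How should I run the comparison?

I could borrow the customary recovery period, but then a wait suited to vigorous material would be judging material that may be slower. Anything still on its way would count as missing. Phage selections have this trouble: rare sugar-binding clones, possibly held back by weak binding and slow growth, go unseen after the usual few rounds and surface with more.

My equivalent of rounds is hours since dissection. With too few, I could report that age removes LTD when it only postpones it.

In rat CA1, 1 Hz LTD takes hours to become fully available, longer in aged slices, so even groups tested at identical times show a gap that later largely closes. I can't assume that cortex keeps those hours. I will therefore pilot both ages at 3–5, 5–7 and over 7 hours, using a fresh slice for every train. Provisionally I will book the main trains for 5–7 hours, and move them later if either age is still climbing.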